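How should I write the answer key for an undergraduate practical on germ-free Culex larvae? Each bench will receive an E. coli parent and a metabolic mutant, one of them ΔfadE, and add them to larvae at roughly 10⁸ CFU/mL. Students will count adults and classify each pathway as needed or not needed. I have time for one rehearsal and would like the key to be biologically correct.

Add a small inoculum to your rehearsal, or the key could teach a false negative. With Aedes aegypti, ΔfadE equals its parent at your dose but yields fewer adults from around 10³ CFU/mL, even when it colonises normally. The abundant added cells presumably furnish metabolites that cover for the defect. Culex may or may not respond the same way.

Rear larvae individually with parent or mutant at each concentration, using equal food and bacteria-free controls, and score them daily for two weeks. Plate the inocula. Include a few intermediate parent doses, so that you can find the lowest dependable one if 10³ fails. Also plate water and homogenised fourth instars, since ΔfadE sometimes fails to establish from few cells, which students could mistake for a metabolic effect on the host. Check any deficit with a complemented strain.

If only the dilute mutant falls behind and its counts are normal, give every bench both concentrations. In the key, accept "not needed on this diet" only where the low-dose confidence interval also rules out a substantial loss.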